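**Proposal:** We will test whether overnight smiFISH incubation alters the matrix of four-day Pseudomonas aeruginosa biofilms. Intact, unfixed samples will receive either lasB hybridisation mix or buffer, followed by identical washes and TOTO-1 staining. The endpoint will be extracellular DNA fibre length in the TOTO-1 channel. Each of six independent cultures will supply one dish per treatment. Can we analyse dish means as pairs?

**Review:** Many reviewers would ask about pseudoreplication, but you use dish means from independent cultures.

I paused instead over probing a target that is bound within a larger structure, since covered sites make it look scarce. Extracellular DNA does shield lasB mRNA, and without partial DNase I digestion you should expect little probe signal on the fibres.

That can distort a conclusion only if probe signal is used to judge the RNA. Your endpoint comes entirely from the DNA stain, which shows undigested fibres well, so a dark lasB channel cannot change the answer. Digestion would itself cut the fibres that you are measuring. Leave the matrix intact and analyse the six paired differences as proposed.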